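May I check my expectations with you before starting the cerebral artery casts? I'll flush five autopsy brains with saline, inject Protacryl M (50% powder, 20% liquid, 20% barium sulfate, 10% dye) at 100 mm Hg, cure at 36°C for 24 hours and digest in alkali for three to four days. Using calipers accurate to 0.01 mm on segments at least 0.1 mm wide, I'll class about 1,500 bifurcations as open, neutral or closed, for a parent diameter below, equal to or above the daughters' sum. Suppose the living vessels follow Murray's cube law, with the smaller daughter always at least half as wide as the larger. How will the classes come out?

Start with the living lumen. Under Murray's law, the parent measures 0.63 times the daughters' sum when they are equal, and 0.69 times when one is half the other. Every fork therefore starts out open, and the daughters would have to lose roughly 31–37% of their width relative to the parent to reach neutral.

During injection, your pressure is near physiological, so differences in distension should be modest. Clots or viscous resin could leave some twigs underfilled, but these usually look tapered, pitted or truncated and can be excluded.

During curing, the daughters might shrink more than the parent. However, only the liquid monomer contracts appreciably, and it is a fifth of your mix. I would estimate a few percent of linear shrinkage at most, largely shared between adjoining segments and far short of what is needed.

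Digestion and handling may snap fine branches, which mainly loses forks from the count. At the calipers, even two 0.1 mm daughters exceed their parent by about 0.07 mm, well beyond your reading error if you close the jaws gently.

You should find essentially all 1,500 bifurcations open, with neutral and closed classes empty or nearly so. Inspect any exceptions for poor filling or a broken-off branch.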